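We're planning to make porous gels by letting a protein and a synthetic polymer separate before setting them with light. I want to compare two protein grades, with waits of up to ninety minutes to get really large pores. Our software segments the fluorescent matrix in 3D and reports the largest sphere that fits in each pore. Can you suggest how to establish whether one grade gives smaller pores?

Start by inspecting both grades' coarsest stacks for matrix droplets within pores, checking adjacent slices so you don't count struts. Even with perfect segmentation, your sphere must fit beside any droplet, and a small central one roughly halves its diameter. This can affect one grade alone. If you find droplets, measure those pores manually from wall to wall, with droplet-free stacks as controls, and flag the values as estimates. Compare the grades using those remeasured sizes, or use the software's numbers directly if the pores are clear.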